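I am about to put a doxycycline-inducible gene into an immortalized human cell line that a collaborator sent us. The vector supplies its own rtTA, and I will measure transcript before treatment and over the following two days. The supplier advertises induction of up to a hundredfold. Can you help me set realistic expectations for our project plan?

Find out how the line was immortalized before predicting anything. Some lines, including HGrC1, retain the Tet-Off activator tTA, which drives Tet-responsive promoters without doxycycline, even in tetracycline-free serum. Adding drug then only exchanges tTA for rtTA.

Check unmodified cells using a Tet-responsive reporter with no rtTA. If a strong signal falls with doxycycline, plan for a high baseline and probably little gain, and measure the actual response in a pilot. Timed onset would then require another switch or host. If tTA is absent, roughly 10- to 100-fold is reasonable.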